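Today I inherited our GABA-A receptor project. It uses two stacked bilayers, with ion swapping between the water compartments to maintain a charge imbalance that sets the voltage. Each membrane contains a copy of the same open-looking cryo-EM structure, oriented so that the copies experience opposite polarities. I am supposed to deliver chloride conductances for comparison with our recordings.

However I generate voltage, chloride must get through the extracellular domain. If its side portals are cramped, clamping the deposited backbone could throttle entry severalfold, and I would mistake that for rectification.

So I will first run microsecond replicates with no charge imbalance and the backbone free. When portal radii stop drifting, I will choose two representative snapshots with open, wet pores. I will rebuild the stack from each, restrain to that snapshot, and only then impose the imbalance. This is unproven here, so I will keep a deposited-structure control.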